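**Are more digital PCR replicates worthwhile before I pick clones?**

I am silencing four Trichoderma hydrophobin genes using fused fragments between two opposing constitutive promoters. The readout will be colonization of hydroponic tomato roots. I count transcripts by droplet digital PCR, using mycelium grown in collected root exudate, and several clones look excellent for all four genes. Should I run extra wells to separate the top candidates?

Spend those wells on colonized roots. Extra precision in exudate won't tell you what happens on a living plant, where a silenced gene may recover or surpass wild type. Opposing promoters offer no guarantee against that. The evidence comes from a handful of other fungi, so treat it as something to test.

Use wild type in your hydroponic setup to locate early and established stages spanning induction of all four genes. Then harvest every candidate, wild type and an empty-vector strain at those stages, from at least three independent vessels each.

Assay each hydrophobin, untargeted ones included, outside the fused fragments. For each sample, divide target copies by the geometric mean of copies of stable, fungus-specific references. Divide that ratio by the wild-type ratio from roots harvested at the same time. A result near one means escape, and a result clearly above one means overexpression.

Choose several independent clones with four low values on roots, and recheck them during the colonization assay. If they all lose silencing of the same gene, change the construct or claim only the other three.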